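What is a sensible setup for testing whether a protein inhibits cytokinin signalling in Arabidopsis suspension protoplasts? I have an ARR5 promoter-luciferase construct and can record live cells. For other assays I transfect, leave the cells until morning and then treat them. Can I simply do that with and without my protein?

Make two changes. First, start recording about six hours after transfection and add cytokinin or mock an hour later. By morning, basal luciferase is high enough to mask most induction.

Second, co-transfect the B-type regulator ARR2, using about 1 µg with 3 µg reporter. Even at six hours, reporter alone gives a rise so small that its inhibition can disappear in noise.

Integrate ten hours of post-treatment light, subtract mock, and compare that difference for ARR2 with and without your protein. The timing comes from one culture, so check it in yours.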